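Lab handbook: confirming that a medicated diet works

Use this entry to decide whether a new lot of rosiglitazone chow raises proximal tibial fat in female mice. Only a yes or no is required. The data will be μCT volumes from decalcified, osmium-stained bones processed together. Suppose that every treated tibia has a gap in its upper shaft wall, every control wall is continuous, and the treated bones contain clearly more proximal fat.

A ruptured proximal cortex lowers proximal and total fat readings. This causes trouble when you need the size of an effect, or when a ruptured group appears not to respond. Here the ruptured group reads higher anyway, and only the direction matters, so the ordinary comparison answers the question.

1. Confirm the condition of each wall in coded cross-sections. The argument depends on intact controls, since low control readings could create an apparent increase.
2. Segment fat above the tibia-fibula junction with the same settings for all bones, so that the groups are measured alike.
3. Run the usual treated-versus-control comparison with all the treated bones included. Under-reading works against an increase and so cannot account for this one.
4. Record the ruptures and describe the treated volumes as likely underestimates, so that nobody later takes them for a measure of the lot's potency.
5. Enter the answer as yes and accept the lot. The diet raises proximal marrow fat, and there is no need to repeat the experiment to establish that.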